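Can an excellent preparation give the wrong answer? When cell extracts are spun through sucrose, ribosomes can separate into beautifully sharp peaks while a small RNA that was loosely bound to them falls away. The RNA is then judged to be free. Crosslinking the cells first preserves more of the association, at the price of broader peaks.

In general, the survival of robust structures says little about their more delicate passengers.

Exercise.

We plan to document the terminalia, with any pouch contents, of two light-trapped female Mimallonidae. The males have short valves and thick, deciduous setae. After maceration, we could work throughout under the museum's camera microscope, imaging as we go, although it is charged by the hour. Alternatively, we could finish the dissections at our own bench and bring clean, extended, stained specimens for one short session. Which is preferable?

Solution. The second route records only what outlasts handling, and so favours firmly attached parts. The cuticle, like the ribosomes, will look splendid. Loose setae in the pouches, like the RNA, may be gone, and apparent transfer from the male would be understated. Here they are lost mechanically, and the safeguard is a record made beforehand, with no crosslinker needed.

Choose the first route, because extension by itself can empty a pouch of most of its setae. The frequency of this is unknown, but two specimens leave no room for finding out by accident. Before brushing or flushing, make submerged, focus-stacked dorsal and ventral images of the retracted terminalia, removing only scales that block the view. Extend slowly, put each side's expelled contents in its own microvial, and repeat the views before cleaning. Compare the setae with the male's, and publish both states if they differ.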